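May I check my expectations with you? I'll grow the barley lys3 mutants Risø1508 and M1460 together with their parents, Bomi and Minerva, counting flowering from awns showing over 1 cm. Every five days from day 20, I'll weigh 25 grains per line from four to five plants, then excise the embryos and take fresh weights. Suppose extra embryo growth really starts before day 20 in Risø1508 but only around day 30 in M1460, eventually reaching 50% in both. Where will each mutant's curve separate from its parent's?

Let's walk a grain from the ear to the balance. No fixative, stain or soak is involved, so we only have the dating, the dissection and the exposure to air and surfaces to consider.

Scoring awns does nothing to the grain, but it is only a proxy for fertilisation. To move a separation by a whole sampling interval, we'd need the lag to differ by several days between a mutant and its own parent. With shared backgrounds and growing conditions, a rough allowance of a day or two is more plausible.

Next come the blade and forceps, which can leave scutellum behind or carry endosperm along. Since lys3 alters the grain, the mutants might dissect a little differently. By day 20, though, barley embryos are distinct and large enough to remove intact, and an error rivalling a 50% difference would mean visibly torn or dirty embryos.

Then air, and any paper we rest them on, will draw water from the embryos, with smaller ones losing proportionally more. If we keep them covered and weigh promptly, that should cost roughly a few percent, mostly shared by mutant and parent. It would neither create nor hide the effect we're supposing.

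So we should see Risø1508 already above Bomi at day 20, or clearly so by day 25 if its extra growth began only just before sampling. Its actual branch point lies off the left of our graph, and dating it would need earlier harvests. M1460 should track Minerva at days 20 and 25, begin to depart around day 30, and be clearly heavier by about day 35 to 40, with both mutants eventually approaching 1.5 times their parents. We should read this from absolute embryo weights, because the smaller lys3 endosperm also raises the embryo-to-grain ratio.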